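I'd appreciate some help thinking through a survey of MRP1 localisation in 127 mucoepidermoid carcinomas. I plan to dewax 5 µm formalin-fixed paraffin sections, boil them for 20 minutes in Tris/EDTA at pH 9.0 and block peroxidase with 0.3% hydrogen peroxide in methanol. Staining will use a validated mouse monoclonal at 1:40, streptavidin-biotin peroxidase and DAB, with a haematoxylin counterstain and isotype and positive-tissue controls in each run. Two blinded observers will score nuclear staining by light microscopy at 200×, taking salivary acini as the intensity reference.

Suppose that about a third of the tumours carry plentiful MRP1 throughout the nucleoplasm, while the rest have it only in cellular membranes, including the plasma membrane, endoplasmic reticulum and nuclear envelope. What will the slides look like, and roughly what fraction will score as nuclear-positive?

The main question is whether staining of the nuclear envelope could pass for staining inside the nucleus, since a light microscope superimposes signal through the section. Tumour nuclei are roughly 6 to 10 µm across, so most are cut open in a 5 µm section. The envelope is seen edge-on at the perimeter, giving a brown ring, while any cap lying above or below contributes only a thin layer of stain. Some small or grazed nuclei will look filled, but misclassifying a tumour would require this across much of its cell population. Plentiful nucleoplasmic protein should look distinctly different, even at 200×.

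Endogenous biotin is another consideration, because alkaline heat retrieval exposes it to streptavidin, particularly in salivary ducts and oncocytic cells. That signal is chiefly mitochondrial, however, giving granular cytoplasmic colour that would also appear on matched isotype sections. It could add background, but is unlikely to create uniformly brown nuclei.

The slides should therefore show two patterns. About a third of tumours will have nuclei filled with brown DAB, partly obscuring the haematoxylin, with or without staining elsewhere. The rest will have blue nuclear centres, brown cell outlines and cytoplasm, and sometimes a fine perinuclear ring. With rim-only staining counted as negative and doubtful cases checked at higher power, roughly one third, or about 42 of the 127, should score as nuclear-positive.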